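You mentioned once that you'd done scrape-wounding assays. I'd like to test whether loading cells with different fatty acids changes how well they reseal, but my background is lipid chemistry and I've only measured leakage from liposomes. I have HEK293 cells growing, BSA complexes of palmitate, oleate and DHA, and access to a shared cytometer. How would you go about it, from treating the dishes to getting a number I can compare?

I haven't done bench work myself, but I'd scrape in fluorescent dextran, which resealed cells trap, then add propidium iodide (PI) to mark those still leaking.

Treat six-well plates overnight with 50 µM of each fatty acid or matched BSA, aiming for 80% confluence. Poly-lysine keeps HEK293 attached through washes. Use fresh DHA, and shorten loading if palmitate alone kills cells.

Rinse, add 0.5 mL of warm HBSS containing calcium and 2 mg/mL 10 kDa FITC-dextran, and scrape with a fixed number of strokes, ideally blinded. Allow ten minutes at 37 °C, wash twice in cold HBSS, add 1 µg/mL PI, strain, and collect 10,000 single cells, gating loosely enough to retain dead ones.

Your number is percent resealed: dextran-positive, PI-negative cells divided by those plus all PI-positive cells. Include a calcium-free scrape with 5 mM EGTA, which should reseal poorly. For each lipid, also expose unscraped cells to dextran and gently trypsinize them to set gates and measure background death. Put the PI gate just above their negative peak, since partly resealed cells may stain only dimly. Run triplicates on three days, comparing each with that day's BSA control.

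Pilot calcium against EGTA first. Shorter recovery may expose slow repair, though not in every system, so check two minutes against ten. If scraping proves too variable, try rolling glass beads over the monolayer. Lipids can also change how easily cells tear, so report the total wounded fraction too.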